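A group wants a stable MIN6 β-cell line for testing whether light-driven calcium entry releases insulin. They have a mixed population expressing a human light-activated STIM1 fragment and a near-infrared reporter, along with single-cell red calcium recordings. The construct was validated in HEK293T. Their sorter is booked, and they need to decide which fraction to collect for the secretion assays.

The sorting gate follows from how each signal arises.

Reporter brightness, B, tracks the amount of actuator. Calcium, however, enters through Orai, which these cells supply themselves. The response is therefore a function of two quantities, R(B, Orai), and sorting measures only the first.

Collecting the brightest fraction assumes that R never decreases with B. With endogenous channels it can decrease, even for a construct that works almost uniformly in HEK293T. A bright gate would then enrich poor responders, and weak secretion would wrongly suggest that this calcium route cannot release insulin. The decline is known from one β-cell line and its mechanism is untested, so measure the curve in MIN6.

For all positive cells, including faint and silent ones, calculate R = (F − F0)/F0 near 100 seconds, using the unstimulated F0. Plot both R and F0 against B, and test the correlations two-sided.

If R falls, collect the dimmer range where it is highest. Alternatively, rebuild with human Orai1 on the same transcript, which should make R largely independent of B. Confirm that bright cells recover before measuring insulin.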